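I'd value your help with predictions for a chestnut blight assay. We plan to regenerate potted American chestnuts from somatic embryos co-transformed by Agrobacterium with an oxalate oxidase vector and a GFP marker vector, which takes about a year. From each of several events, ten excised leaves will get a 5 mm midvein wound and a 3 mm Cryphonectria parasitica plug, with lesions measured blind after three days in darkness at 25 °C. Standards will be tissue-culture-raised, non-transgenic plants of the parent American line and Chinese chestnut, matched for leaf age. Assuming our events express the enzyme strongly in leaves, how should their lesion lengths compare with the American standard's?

Let's follow the oxalate. The fungus grows from the plug into the wounded midvein and secretes oxalic acid, which acidifies tissue, binds calcium and helps kill cells ahead of the hyphae. In our events, oxalate oxidase converts it to carbon dioxide and hydrogen peroxide. The enzyme needs oxygen but no light, and should remain active in excised leaves for three days. Less acid means less of the browning that we measure.

Could the peroxide cause necrosis itself? Leaf peroxidases and catalase remove it, and it can promote defence, so it is unlikely to replace the damage prevented. Some oxalate will escape or remain as calcium salt, and the fungus stays alive, so we still expect a lesion.

Could transformation, GFP or the backbone change lesion size instead? GFP and backbone sequences have no evident route to blight resistance, and our standard shares the genotype and tissue-culture background. An insertion or culture-induced change could affect one event, but would hardly shift several independent events substantially in the same direction.

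We should therefore expect clearly shorter lesions than in the American standard, with strong expressers approaching or possibly matching Chinese chestnut. That would indicate reduced damage in leaves, with stem canker resistance still to be confirmed.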